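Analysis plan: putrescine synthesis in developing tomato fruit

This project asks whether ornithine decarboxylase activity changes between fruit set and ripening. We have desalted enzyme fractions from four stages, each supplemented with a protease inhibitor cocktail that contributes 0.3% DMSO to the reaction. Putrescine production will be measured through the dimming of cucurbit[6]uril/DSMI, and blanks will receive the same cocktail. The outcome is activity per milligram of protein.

A displacement reporter dims whenever something takes the dye's place in the host, and DMSO does this in cucurbit[6]uril. The fraction of signal left is approximately 1/(1 + DMSO%/0.056), or about a sixth at 0.3%. Every fruit stage could therefore look nearly inactive, and adding cocktail to the blanks would only make them equally dim.

We will separate the reaction from detection. Fractions will be incubated with ornithine, and timed samples will be diluted into reporter and read immediately. The minimum dilution is the reaction's DMSO percentage divided by the detection limit for solvent, giving 0.3/0.005, or 60-fold.

Evidence for the 0.005% ceiling is limited, so we will first titrate DMSO against both the complex and free dye, measuring the window between zero and saturating putrescine.

After 60-fold dilution, 60 µM product becomes 1 µM. Standards with matched ornithine and cocktail will guide how much enzyme and incubation time we need. Heat-inactivated fractions must remain bright and respond to a putrescine spike. We will then compare stages using initial rates, corrected for dilution and divided by protein mass.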